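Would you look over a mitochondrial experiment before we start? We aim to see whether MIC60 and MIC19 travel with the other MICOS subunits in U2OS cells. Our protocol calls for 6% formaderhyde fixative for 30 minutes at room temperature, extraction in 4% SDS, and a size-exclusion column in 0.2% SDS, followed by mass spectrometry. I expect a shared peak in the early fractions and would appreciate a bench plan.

Your expectation is right. This treatment does leave some mitochondrial assemblies in U2OS cells running as monomers, namely the 28S mitoribosomal subunit and most of Complex I. Your target, however, is MICOS, which stays together as a large assembly in these very cells under these conditions. You can use the protocol as written.

1. Wash the cells in PBS and fix them in 6% formaldehyde for 30 minutes at room temperature. Keep the concentration, time and temperature the same for every replicate.

2. Quench the fixative, wash the cells, and lyse them in 4% SDS. Avoid boiling at this stage, because heat reverses the crosslinks that must carry the complex through the column.

3. Shear the DNA so that the lysate is no longer viscous, then spin and filter it as you normally would before injection.

4. Equilibrate the column in your 0.2% SDS running buffer, and run size standards in that buffer. Inject the lysate and collect fractions from the void volume through the monomer range, so that each protein has a complete profile.

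5. Heat the collected fractions at 95 °C for 30 minutes to reverse the crosslinks. Remove the SDS, digest the proteins, and acquire the mass spectra with your usual settings.

6. Plot intensity against fraction number for MIC60, MIC19 and every other MICOS subunit that you detect. Scale each trace to its own maximum so that abundant and scarce subunits can be compared by shape.

7. Look for a common peak well ahead of the positions expected for the individual proteins, and compare its position across replicates. Matching early profiles are the evidence that MIC60 and MIC19 travel with their partners.

This question needs no separate native preparation or alternative crosslinker. Proceed with the fixed samples and look for MICOS in the early fractions.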